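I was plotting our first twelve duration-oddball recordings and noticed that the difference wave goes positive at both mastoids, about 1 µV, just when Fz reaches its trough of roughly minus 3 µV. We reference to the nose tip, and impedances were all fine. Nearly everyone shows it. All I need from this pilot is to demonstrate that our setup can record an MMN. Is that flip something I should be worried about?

No, that flip is just what you want to see. Polarity reversal at the mastoids is a classic signature of the MMN with a nose reference, and minus 3 µV at Fz with plus 1 µV at the mastoids is entirely typical.

It happens because the main generators lie in auditory cortex, on the upper surface of the temporal lobes. Their orientation produces a negativity over frontocentral scalp and a simultaneous positivity below the Sylvian fissure. People choose the nose reference largely to see this, since it helps distinguish the MMN from the attention-related N2b, which doesn't reverse that way.

To write up the pilot, I'd do the following:

- Plot the grand average standard, deviant and difference waves at Fz and both mastoids, with confidence bands. The trough usually falls about 150 to 250 ms after tone onset, depending on when the duration difference becomes detectable.

- Take each person's mean difference amplitude over about 50 ms and test it against zero at Fz and at the averaged mastoids. Choose the window from earlier work with similar tones, since centring it on your own trough biases the test.

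- Report the accepted trial counts and how many of the twelve show the pattern, so readers can see that it is consistent.

If you later re-reference to averaged mastoids, Fz will grow to about minus 4 µV and the reversal will disappear by construction, which is worth remembering when comparing amplitudes with published ones. Keep the nose-referenced version for your pilot figure, because it is your best evidence that the setup records an MMN.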